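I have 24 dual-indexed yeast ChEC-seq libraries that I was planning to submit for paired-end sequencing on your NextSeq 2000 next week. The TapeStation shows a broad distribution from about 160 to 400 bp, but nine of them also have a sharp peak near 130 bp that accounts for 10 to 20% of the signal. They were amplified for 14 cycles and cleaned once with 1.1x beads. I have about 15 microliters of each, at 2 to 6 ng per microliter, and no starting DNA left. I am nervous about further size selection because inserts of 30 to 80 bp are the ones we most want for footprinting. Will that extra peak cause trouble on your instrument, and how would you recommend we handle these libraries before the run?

Yes, that peak is almost certainly adapter dimer, which clusters efficiently and could take well over 20% of those libraries' reads. Your 30 to 80 bp inserts run at roughly 160 to 210 bp, too close for beads to separate cleanly.

I'd pool half of each affected library, balanced by molarity above 150 bp, and run that pool on a 6 to 8% native polyacrylamide gel. Recover about 150 to 400 bp and precipitate with glycogen. Treat the other 15 likewise if you'll compare them, so fragment sizes match. A 3% Pippin cassette also works. Failing that, repeat the 1.1x cleanup on the pool, but avoid lower ratios, which sacrifice short inserts.

Before submitting, rerun the TapeStation, aiming for dimer below about 0.5%, and quantify by qPCR. Paired 50 base reads will be enough.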